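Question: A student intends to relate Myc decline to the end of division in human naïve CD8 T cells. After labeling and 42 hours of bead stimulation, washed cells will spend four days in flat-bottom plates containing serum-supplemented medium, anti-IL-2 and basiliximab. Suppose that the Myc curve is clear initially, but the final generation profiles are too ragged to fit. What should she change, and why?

Model answer: To observe an internal timer, she silences an external input. Such designs fail when the input is also needed for survival, because the subjects disappear before the timer has been read.

IL-2 is that input here. Ragged late profiles would most likely reflect a shortage of live cells, which absolute counts can confirm. Adjusting the dye would not restore them, while ending the experiment earlier could miss the last divisions and understate the burst.

She should keep the blockade and add IL-2 to it. It is an empirical finding that, in these cells, a dose around three times the neutralizing capacity improves survival while leaving both division and the fall in Myc essentially unaltered. The mechanism is unsettled.

The replating medium should therefore contain 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab and 31.6 U/mL IL-2. In a pilot against antibodies alone, she should see more cells late, a similar Myc decline, and equal mean division numbers wherever both can be measured. Extra division would call for less IL-2. Once those checks pass, she can take both curves from the supplemented cultures.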